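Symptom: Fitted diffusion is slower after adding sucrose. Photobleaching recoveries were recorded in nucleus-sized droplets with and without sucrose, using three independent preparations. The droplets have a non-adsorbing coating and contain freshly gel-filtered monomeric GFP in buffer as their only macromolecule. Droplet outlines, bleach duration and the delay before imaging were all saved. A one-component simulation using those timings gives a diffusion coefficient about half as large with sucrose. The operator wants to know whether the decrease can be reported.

A recovery curve adds together all fluorescent molecules in the region, and slow ones count disproportionately because they remain in the beam and bleach more deeply. In nuclei, a slow pool of a few percent can therefore lower a one-component diffusion coefficient, D, while most molecules move as before. Reports conflict on whether free nuclear GFP has such a pool, so anyone working in cells should check their own residuals.

These droplets, however, hold purified monomer within non-adsorbing boundaries. There is no chromatin or other structure to hold back a minority, and dissolved sucrose raises the viscosity for every molecule alike. The one-component analysis is appropriate. Finish it as usual.

1. Confirm that the simulation solves ∂c/∂t = D∇²c − k(x,t)c, where k is the bleaching rate. It should start from uniform fluorescence and allow no flux across the droplet boundary.

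2. Check the entered bleach duration and imaging delay against the acquisition log. Neglecting movement during the bleach lowers D even in a pure solution.

3. Adjust k until the simulated first post-bleach profile matches the recorded one.

4. Sum the simulated signal over the measurement region and normalise it in the same way as the data. Include fading from imaging only if the curves have not already been corrected.

5. Fit D by least squares over the whole recovery in each condition. As with any fit, inspect the averaged residuals, particularly in the first frames.

6. Calculate the ratio of the two coefficients, and obtain its confidence interval by resampling independent preparations.

Report the decrease as slower diffusion of GFP in sucrose solution. For an independent check, compare it with the solution viscosities. At a fixed temperature, D varies inversely with viscosity, so a halved coefficient should correspond to a roughly doubled viscosity. No second component is needed.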